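In starved MCF10A mammary epithelial cells given epidermal growth factor (EGF) plus insulin, a FOXO1-based translocation reporter becomes specific for the kinase Akt only after about one hour. The reporter leaves the nucleus when phosphorylated, so its cytoplasmic-to-nuclear ratio is normally read as Akt activity. Scoring the initial response therefore credits Akt with a signal that cannot be assigned to it alone.

Other kinases may phosphorylate the reporter early on, or an initial burst of Akt activity may escape the inhibitors used to test specificity.

To check your system, pretreat starved cells for 30 minutes with vehicle, your working dose of an Akt inhibitor such as MK2206, or a several-fold higher dose. Stimulate them and image every 5–15 minutes for 2–3 hours, alongside cells given medium alone.

1. If medium alone raises the ratio, fix the handling and repeat.
2. If the working dose removes the entire early rise seen with vehicle, confirm with a second inhibitor, such as ipatasertib, and keep the early data.
3. If only the higher dose removes it, suspect underdosing. Confirm in the same way before keeping the early data.
4. If a rise survives both doses or the second inhibitor, score only after it subsides in inhibited cells. Before blaming other kinases, verify the blockade by measuring phosphorylation of the Akt substrate PRAS40.

A workable scoring recipe is to find the period in which each of two titrated Akt inhibitors suppresses the response. Then take each cell's median ratio over a window within it, such as 8.5–40 hours after stimulation. If you need the initial response and it fails the check, first try immunoblotting for phosphorylated Akt or PRAS40, which cannot follow individual live cells.

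After the first hour, the signal in these cells does reflect Akt, and adding an Akt inhibitor lowers it. A translocation reporter for the kinase ERK is specific both early and late under the same stimulus. However, both reporters may saturate for roughly the first 4–8 hours, so similar readings then need not mean similar activity.

The early lack of specificity isn't established for other FOXO-based reporters, other cell lines, or stimulation with serum or a single growth factor. Discarding early data has a cost, so run the check in those cases. In starved MCF10A cells given EGF plus insulin, exclude at least the first hour and score Akt in a later window validated with inhibitors.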